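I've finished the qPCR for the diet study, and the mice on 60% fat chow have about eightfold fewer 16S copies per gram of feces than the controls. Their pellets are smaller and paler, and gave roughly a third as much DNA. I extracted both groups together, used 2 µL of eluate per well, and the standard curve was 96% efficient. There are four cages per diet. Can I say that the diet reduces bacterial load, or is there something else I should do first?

Not quite yet. A lower load is plausible, but I'd first rule out poorer recovery or inhibition in the high-fat samples, which a clean standard curve can't reveal.

- Run a few extracts per diet neat and at 1:10. Expect a shift of about 3.3 cycles. A clearly smaller one suggests inhibition, so requantify using diluted DNA.
- Add a known amount of a bacterium absent from mouse gut to weighed feces before lysis, and measure it with a specific assay. Similar recovery in both groups supports your result. If it differs, correct for it or re-extract with less input and thorough bead beating.
- Dry spare pellets to see whether water content changes the comparison, and collect 24-hour output if you can.

Check the control diet too. Standard grain chow has much more fermentable fiber than purified high-fat diets, which could explain both the small, pale pellets and the lower counts. Attributing the effect to fat needs a matched purified control.

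Analyze log copies with cage as the unit, so four per diet. If the difference holds, say that the diet lowered fecal 16S copies per gram. Since 16S copy number varies between taxa, flow cytometry counts would strengthen a claim about cell numbers.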